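Dear Tomas,

Read hastily, a weak but reproducible fluorescence signal says that two vesicle populations barely fuse. Swap which population carries which probes, however, and the signal can become strong. Dye transfer or repeated fusion by a few vesicles possibly explains the difference, and ordinary replicates miss it.

Tests for faint gene flow between species can mislead too. A verdict shared by several small analyses may reverse when more species or other gene-flow events are included, possibly because the sequences blend parental copies. In each case, consistency conceals dependence on the setup.

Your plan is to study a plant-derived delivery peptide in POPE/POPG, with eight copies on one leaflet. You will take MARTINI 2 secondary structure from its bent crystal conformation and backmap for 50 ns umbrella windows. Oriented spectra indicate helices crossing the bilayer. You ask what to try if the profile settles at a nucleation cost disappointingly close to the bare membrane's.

Before extending anything, ask what an extension would leave unchanged. A calculation can settle neatly around a starting state that it hasn't time to escape. Your equivalent of the labelling orientation or species set is the assigned bend. Even a one-residue hinge can admit U-shaped peptides, which persist through backmapping and support the pore poorly. That can add tens of kJ/mol, making an effective peptide seem feeble. Experience elsewhere is mixed, so your system needs its own check.

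Count the U-shaped and spanning peptides in your coarse-grained and atomistic pores. Then prepare three fresh replicas with all residues assigned as helical, allowing 5 µs for peptides to line the defect. Neither vesicle labelling has a claim to priority, but here the spectra give you a default. Present the helical result with the hinged one beside it, and justify your preference by those spectra, since a lower energy isn't automatically right.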